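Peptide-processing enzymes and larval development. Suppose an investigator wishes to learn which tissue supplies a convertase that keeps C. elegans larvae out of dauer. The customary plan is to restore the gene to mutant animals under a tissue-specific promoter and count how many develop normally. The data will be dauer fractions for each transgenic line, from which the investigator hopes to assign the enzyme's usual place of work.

Rescue establishes that a transgene is sufficient, which is a narrower conclusion. In animals lacking DAF-28, EGL-3 rescues substantially from neuronal or intestinal promoters and partly from a muscle promoter, although its main substrates are neuronal. Extracellular cleavage, local processing of other insulins and promoter leak are all possible explanations. The evidence comes from one assay, and laboratories obtain differing results. Complete rescue from a single cell group is commonplace, so each phenotype must be examined afresh.

Work at 25°C in a daf-28 loss-of-function background, which exposes the defect. Express the enzyme separately in substrate-producing cells, intestine and muscle, each with a co-transcribed reporter. Compare two or three lines per construct with non-transgenic siblings, presuming no tissue to be negative. Rescue confined to substrate-producing cells makes them the candidate site.

Identifying the normal source requires taking enzyme away. Tissue-specific removal, accompanied by single-copy rescue, is the first approach to attempt, though it is not established in this assay and redundancy can obscure its effect. Assign a source only with that support.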